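Dear colleague,

Orange fluorescence is meant to let oceanographers count Richelia, a cyanobacterium living inside diatoms. In some blooms, for unknown reasons, it glows red like its host's chloroplasts, and occupied cells collected on filters look empty.

Embryologists similarly count bridges between mouse germ cells by staining TEX14. That protein arrives gradually, so many young bridges go uncounted. Both methods depend on a trait that the target can exist without. Now to your question.

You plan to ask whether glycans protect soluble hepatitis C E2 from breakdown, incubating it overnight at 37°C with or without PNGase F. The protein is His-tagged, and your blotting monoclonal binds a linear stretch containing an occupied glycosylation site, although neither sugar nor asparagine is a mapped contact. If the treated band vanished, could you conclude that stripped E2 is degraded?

Your epitope, like the orange glow or TEX14, is one trait standing for a whole object. PNGase F changes that trait by converting the glycosylated asparagine to aspartate, so you might report destruction of a full-length protein.

Digestion can erase such an antibody's signal despite a reassuring contact map, probably through the added negative charge. That rests on one antibody, so test yours. Probe a duplicate for His and stain the same digests with Coomassie. Include enzyme alone, since PNGase F and stripped E2 both run near 35 kDa. Add an EndoH digest, which keeps the asparagine and may stay detectable. If a stained, His-positive band survives where your monoclonal shows nothing, report lost recognition.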